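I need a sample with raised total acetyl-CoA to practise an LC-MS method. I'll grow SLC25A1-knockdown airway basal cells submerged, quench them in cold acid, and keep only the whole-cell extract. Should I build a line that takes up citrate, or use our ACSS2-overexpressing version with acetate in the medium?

Breakdown during harvest is the usual fear, and your cold acid quench deals with it. What catches my eye is the use of a side route to supply a metabolite, since its product probably doesn't reach all the same users. In these cells, ACSS2 with acetate further reduces ciliated differentiation, whereas citrate plus a transporter restores some.

That matters when you need the acetyl-CoA to do a particular job. Yours may well sit in a different pool, but extraction merges the pools, and you are asking nothing about cell fate.

Use the ACSS2 line, which does raise the total. Harvest it beside the parent knockdown cells, add your internal standard, and normalise to cell number as usual.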